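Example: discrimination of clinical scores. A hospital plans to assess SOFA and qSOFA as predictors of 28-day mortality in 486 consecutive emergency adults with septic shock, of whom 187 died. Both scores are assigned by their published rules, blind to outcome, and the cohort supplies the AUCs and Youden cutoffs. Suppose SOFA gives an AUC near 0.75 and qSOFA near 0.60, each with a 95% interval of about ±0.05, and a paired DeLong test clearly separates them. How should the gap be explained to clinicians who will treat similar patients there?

The first consideration is who entered the cohort. Nearly everyone with septic shock earns qSOFA's hypotension point, and many are also tachypnoeic, so scores bunch near the top of a scale with only four values. SOFA still grades vasopressor dose, oxygenation, consciousness, and renal, hepatic and platelet abnormalities. Selection could therefore account for a substantial part of the gap. That would mislead if the result were applied to everyone with suspected infection, but these clinicians will treat the same kind of patient, so the limitation is one they will actually face.

A second concern is optimism from evaluating the scores in a single cohort. Youden cutoffs chosen there will look somewhat better than they later perform. The AUCs, however, come from fixed scoring rules and do not depend on those cutoffs, so this cannot explain a paired difference of 0.15.

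Clinicians can be told that SOFA really does rank mortality risk better in their patients with septic shock. Given one patient who dies and one who survives, SOFA ranks them correctly about 75% of the time and qSOFA about 60%, counting ties as half and with 50% representing chance. The likely reason is that SOFA measures how many organs are failing and how badly, whereas qSOFA records three yes-or-no signs that are already common in shock. SOFA is the better prognostic aid here, although its discrimination is moderate and its cutoff needs checking in later patients. The result does not assess qSOFA as an early warning in unselected infection.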